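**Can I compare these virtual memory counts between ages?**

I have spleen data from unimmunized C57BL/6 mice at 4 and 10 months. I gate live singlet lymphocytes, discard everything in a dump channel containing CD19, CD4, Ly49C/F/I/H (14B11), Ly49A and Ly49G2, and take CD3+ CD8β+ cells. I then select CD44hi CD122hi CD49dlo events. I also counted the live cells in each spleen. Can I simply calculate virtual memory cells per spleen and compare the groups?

Yes, the ordinary calculation is right for these data.

Age comparisons go wrong when the CD44hi CD122hi CD49dlo gate still contains Ly49+ CD8 regulatory T cells. Those cells share all three markers and peak at around 10–12 months, so including them exaggerates the gain in virtual memory cells by middle age.

Your dump channel contains 14B11 along with antibodies to Ly49A and Ly49G2. The Ly49+ cells are therefore gone before you draw the final gate, and what you have counted is already the Ly49− population. Applying a correction would subtract them twice.

You can go ahead as follows.

1. Review compensation and gate placement as you would for any experiment, and use consistent boundaries for both ages.
2. For each mouse, divide the events in the final gate by all live singlet events, taken before the dump exclusion. Make sure this denominator represents the same cells that you counted in the spleen suspension.
3. Multiply that fraction by the live cell count for the spleen. This gives virtual memory cells per spleen.
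4. Plot one point per mouse and compare the ages with a suitable two-group test, such as Welch's t test, using log counts if the values are skewed. Give the effect size and its confidence interval.
5. List the dump antibodies in your methods. If you also show percentages of CD8 cells, state that the denominator is dump-negative CD8 cells.

Reports on the regulatory population differ among labs, so its age pattern may not be the same everywhere. You can get a rough check from your own files by viewing the dump-positive CD8 T cells at each age. Whatever you see there, those cells are outside your counts, and you do not need to repeat the experiment.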